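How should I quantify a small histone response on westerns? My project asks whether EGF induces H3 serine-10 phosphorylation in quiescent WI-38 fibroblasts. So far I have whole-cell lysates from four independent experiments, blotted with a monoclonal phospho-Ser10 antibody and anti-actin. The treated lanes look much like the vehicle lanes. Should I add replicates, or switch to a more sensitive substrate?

Change the probe first. In serum-starved fibroblasts, the detectable increase after EGF is in H3K9me2S10ph, where the lysine next to the phosphoserine is dimethylated. That neighbor stops many phospho-Ser10 antibodies from binding. Neither extra replicates nor brighter substrate will recover a signal your antibody cannot see.

1. Get an antibody against the combined H3K9me2S10ph epitope and use it as your primary readout. Run your monoclonal and total H3 on parallel membranes.
2. Test both phospho antibodies on nitrocellulose dotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides. Add phosphorylated K9me3 and acetylated versions if you can. The combined-epitope antibody should recognize just its own peptide, and you will also learn whether your monoclonal is blocked.
3. Withdraw serum for about 24 hours and verify matching cell cycle profiles. A few extra mitotic cells could imitate induction.
4. Treat with 750 pM EGF for 30 minutes, around the expected peak. Include earlier and later harvests when setting up your line.
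5. Use BSA for blocking, and find each antibody's linear range with a lysate dilution series.
6. Calculate band/actin for every lane, then divide by the average of that ratio in vehicle lanes. Use pilot scatter to choose your replicate number, which may be well above four.
7. Present a separate fold change for each mark, without comparing brightness between antibodies. Don't use loss of H3K9me2 as a substitute, since that pool is hundreds of times larger and will not visibly shift.
8. Challenge any increase with SB747651A (5 µM, two hours before EGF) or MSK2 knockdown. Either should prevent it, while MSK1 knockdown should not.

The direct evidence is narrow and labs' experiences differ, so measure both marks in your WI-38 cells before deciding. If the blots remain ambiguous, mass spectrometry can quantify each combination of modifications.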